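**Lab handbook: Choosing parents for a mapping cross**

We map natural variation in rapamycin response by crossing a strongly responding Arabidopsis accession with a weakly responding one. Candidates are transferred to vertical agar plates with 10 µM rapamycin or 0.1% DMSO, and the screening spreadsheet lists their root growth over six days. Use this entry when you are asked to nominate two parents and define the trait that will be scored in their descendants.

Ranking straight from the spreadsheet could discard the best parents and leave you mapping mostly noise. Rapamycin inhibition can end after a day or two, possibly because the compound precipitates. An effect lasting two days out of six appears about a third as large.

1. **Retest candidates on fresh plates, each with its own matched DMSO control.** Accessions differ in vigour without any drug.
2. **Mark tips at transfer and every 24 hours, then scan on day six.** Distances between marks reveal recovery that cumulative lengths blur. Note any precipitate.
3. **Calculate R = mean treated increment / mean control increment for each accession and day.** Plot it with uncertainty from replicate plates, because fading is thinly documented and may differ on our medium.
4. **Fix one window for all accessions.** If R climbs towards 1, use the preceding days, probably the first two. If inhibition holds steady, totals suffice.
5. **Choose parents with reproducibly different R in that window.** Score descendant lines the same way, keeping recovery time separate, since recovery need not mean resistance.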